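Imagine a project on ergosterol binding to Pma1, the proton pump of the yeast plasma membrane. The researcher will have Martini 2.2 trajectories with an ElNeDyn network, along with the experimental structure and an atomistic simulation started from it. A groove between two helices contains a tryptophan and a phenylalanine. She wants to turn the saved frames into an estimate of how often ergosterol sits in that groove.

Most people would divide occupied frames by total frames. That ratio pools side-chain orientations:

P = wA + (1 − w)B,

where w is the fraction of frames with a residue inward, A is their occupancy, and B is the occupancy of the rest.

In Martini 2.2 ElNeDyn monoamine transporters, a tyrosine swings outward and cholesterol binding changes considerably. If Pma1 behaves similarly, P depends on w, so check first.

Track the distance from each bulky groove residue's outermost bead to a core backbone bead it initially faces, against the mapped structure. If nothing flips, or well-sampled A and B agree, report P. Otherwise consult the atomistic evidence. Leave a residue free if it turns outward there, and run both ways if that is unclear. If it stays inward, try V = ½k(x − x₀)², with mapped distance x₀. A spring's variance is approximately RT/k, so start at k ≈ RT/σ², using the atomistic standard deviation σ.

She asks, "How much can I trust that spring, and what if it doesn't hold?"

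It is unproven for Pma1, so replot the distance. If the ring escapes, revisit the anchor and stiffness until the orientation matches, then report restrained and unrestrained occupancies.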